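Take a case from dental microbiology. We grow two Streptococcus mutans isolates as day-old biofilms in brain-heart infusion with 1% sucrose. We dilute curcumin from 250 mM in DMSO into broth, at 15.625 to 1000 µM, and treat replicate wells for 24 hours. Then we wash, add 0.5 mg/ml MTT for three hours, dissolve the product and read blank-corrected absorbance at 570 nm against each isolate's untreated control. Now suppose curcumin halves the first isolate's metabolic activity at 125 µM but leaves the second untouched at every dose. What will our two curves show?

Our treated wells receive DMSO that the untreated controls lack, so we first work out how much. Diluting a 250 mM stock to 125 µM is a 2,000-fold dilution, leaving 0.05% DMSO, and even 1000 µM brings only 0.4%. Inhibiting S. mutans generally takes several percent, so at the dose that halves activity we are very roughly a hundredfold below that range. The solvent is too dilute to account for the effect in an established biofilm.

We can therefore read the curves directly. For the first isolate, we expect values nearest 100% of control at the lowest doses, falling through 50% at 125 µM and probably dropping further or levelling off above that. For the second, we expect a flat line near 100%, within replicate scatter, all the way to 1000 µM. Because each isolate is normalised to its own control, differences in their baseline MTT reduction cancel. We report half-inhibition of metabolic activity at about 125 µM for the first isolate and no inhibition over the tested range for the second.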